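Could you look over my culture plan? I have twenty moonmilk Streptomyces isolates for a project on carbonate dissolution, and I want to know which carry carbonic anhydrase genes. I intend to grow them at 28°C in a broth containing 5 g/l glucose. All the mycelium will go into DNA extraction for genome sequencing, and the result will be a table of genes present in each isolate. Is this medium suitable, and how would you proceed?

The usual first choice is a glucose broth that gives plenty of mycelium, and it is right for this job.

Sugar becomes a concern when these organisms are scored for dissolving activity. On minimal agar it prevents many from clearing carbonate, even though it helps some on dilute nutrient agar. A halo screen therefore starts with sugar-free minimal agar containing 2 g/l CaCO₃, read after 4 weeks at 28°C. Your cultures, however, supply only DNA. Glucose does not change which genes an isolate carries, so you can choose the medium for yield.

1. Streak each isolate and check that it is pure. A contaminant could contribute a gene that you would credit to the wrong organism.
2. Inoculate your broth from a single colony. Shake at 28°C in baffled flasks to improve aeration and limit clumping, keeping one uninoculated flask as a sterility check.
3. Harvest once there is ample young mycelium, usually after a few days. Pellet it and wash away the medium.
4. Disperse the pellet, digest the walls with lysozyme, and finish with a genomic DNA method suited to Gram-positive bacteria. Include RNase treatment and an extraction blank.
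5. Measure the DNA by fluorescence, and check its purity and integrity against the sequencing facility's requirements.
6. Request a library preparation that handles GC-rich DNA well. Assemble the reads, then assess completeness and contamination, because an assembly gap can look like a missing gene.
7. Search the predicted proteins with profiles for the different carbonic anhydrase classes. Inspect the hits for full length and conserved metal-binding residues, and search the assembly directly before recording an absence.

Give most of your attention to culture purity and assembly quality, since these determine whether the table is reliable. Go ahead and grow all twenty in the glucose broth as planned.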